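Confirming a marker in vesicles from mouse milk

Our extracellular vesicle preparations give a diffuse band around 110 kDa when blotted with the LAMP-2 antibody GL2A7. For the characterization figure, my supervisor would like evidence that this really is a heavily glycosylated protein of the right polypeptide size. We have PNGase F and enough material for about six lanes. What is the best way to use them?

Best answer: Before spending any vesicles, obtain an antibody shown to bind mouse LAMP-2 after its N-glycans are removed. Try one directed at the cytoplasmic tail, which carries no sugars, and check which isoform it detects. GL2A7 is likely to lose its signal after PNGase F, leaving an empty lane where you wanted a smaller band.

Denature your material, divide it equally, and incubate one portion with enzyme and one without. Load three pairs of lanes. Probe the first pair with the validated antibody, looking for a drop to about 40-50 kDa (0.11 kDa per mature residue, plus any O-glycans). Probe the second for a control glycoprotein, such as CD63 with EPR21151, which has worked on digested mouse samples.

Use the third pair to test GL2A7 yourself, since reports of its failure are sparse and not every lab agrees. If it alone goes blank after digestion while the other two show shifted bands, the protein survived and recognition was lost. If the enzyme-free lane is also empty, suspect sample handling or proteases.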